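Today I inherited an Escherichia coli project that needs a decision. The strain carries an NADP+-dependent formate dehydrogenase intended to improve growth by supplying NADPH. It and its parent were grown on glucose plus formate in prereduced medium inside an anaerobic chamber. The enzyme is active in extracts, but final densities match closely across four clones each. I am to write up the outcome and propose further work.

Could damage be hiding a gain? That can happen in aerated cultures, where formate hinders respiration and extra NADPH may raise reactive oxygen species. Reports are mixed, so I would measure that in any aerobic follow-up. These cells, though, grew without oxygen, leaving no such cost for an antioxidant to remove. I will take the comparison at face value and report no growth benefit under these conditions. Next I will check whether the enzyme carries flux in living cells, then consider ATP supply, which is often limiting during fermentation.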